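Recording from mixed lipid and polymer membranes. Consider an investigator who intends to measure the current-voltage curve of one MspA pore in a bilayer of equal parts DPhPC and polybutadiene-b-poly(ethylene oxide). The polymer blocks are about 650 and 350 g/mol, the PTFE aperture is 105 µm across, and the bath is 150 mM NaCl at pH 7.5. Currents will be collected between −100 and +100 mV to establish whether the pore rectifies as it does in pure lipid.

Such measurements require a tight seal, and the hexadecane/silicone oil pretreatment that provides one for DPhPC leaves this hybrid leaky. The aperture should instead receive one drop of 4% v/v hexadecane in pentane and dry for about two minutes. Before pore insertion, the leak should be below roughly 0.1 nS, with capacitance excluding an oil plug. Whether the mixture fails through its silicone or its lower hexadecane content is unresolved. The correction succeeds in both cases, so prepare this membrane with 4% hexadecane and no silicone oil.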